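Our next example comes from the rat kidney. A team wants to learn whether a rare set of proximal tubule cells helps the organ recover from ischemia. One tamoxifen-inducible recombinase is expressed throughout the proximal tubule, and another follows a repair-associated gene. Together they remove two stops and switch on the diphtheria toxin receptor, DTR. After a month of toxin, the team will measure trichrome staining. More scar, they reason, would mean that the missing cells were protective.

A fibrosis score adds up scarring from every source, including cells you never meant to kill. Here the tubule driver strips one stop from a huge population. If the remaining stop allows a trace of receptor through, a month of toxin could injure tubules widely. Compared with rats lacking that driver, the experimental animals would have more scar even if the rare cells did nothing. The team would get the answer they hoped for, for the wrong reason.

Their first-choice control is therefore a littermate with the tubule driver and DTR, given matching ischemia, tamoxifen and toxin. Both drugs are needed to expose the background. Only scarring beyond that level supports their idea, with the caveat that the repair-gene driver is unmatched.

We are extrapolating from slim evidence in mouse liver, so they should check directly. They can treat control-genotype rats with tamoxifen, skip the ischemia, and compare a full toxin course against vehicle for tubular death and collagen. If that damage rivals the effect they expect, they need another system.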